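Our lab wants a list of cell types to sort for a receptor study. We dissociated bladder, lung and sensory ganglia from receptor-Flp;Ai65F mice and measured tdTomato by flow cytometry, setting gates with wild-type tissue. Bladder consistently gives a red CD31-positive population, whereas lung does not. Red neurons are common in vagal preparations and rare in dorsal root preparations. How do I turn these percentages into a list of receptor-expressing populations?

You first need mice carrying Ai65F without Flp. Wild-type gates account for autofluorescence, but this reporter has its own promoter and can produce real tdTomato in bladder, tracheal and gut vessels while lung stays clean. Your CD31-positive population is therefore probable background, however reproducible it is. The evidence is limited and based on imaging, so check it in your own preparations.

1. Run every tissue from reporter-only mice, matching reporter copy number, digestion, staining and instrument settings. Image sections too, to locate the signal. One clean organ cannot stand in for another.

2. Compare genotypes within each cell type. Neuronal labeling may require Flp even when endothelial labeling does not.

3. Leave shared labeling off your list, and state that it also occurred without Flp. Those cells might still express the receptor, but showing that takes an independent assay such as in situ hybridization. If matched controls are clean, pursue the population as driver-dependent.

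4. Consider past expression only for populations that require Flp. Red cells lacking adult transcript could reflect either developmental history or leak.

5. Collect both red and dark cells from each tissue and measure single-cell transcripts or agonist responses. Predictive value is red, assay-positive cells divided by all red cells. Sensitivity is red, assay-positive cells divided by all assay-positive cells. If you sample equal numbers from the two gates, weight them back to their original frequencies. A red gate can be quite pure yet miss most expressing cells, and good vagal performance does not validate dorsal root ganglia.

6. Where labeling is sparse, repeat the functional assay in intact ganglia to exclude dissociation or culture artifacts, and try a second reporter. If that is equally sparse, suspect the driver, which may make too little Flp in weakly expressing cells. A homozygous driver might help, but that remedy is untested.

List validated populations as expressing, and mark dark populations as unresolved wherever sensitivity is low or unknown.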